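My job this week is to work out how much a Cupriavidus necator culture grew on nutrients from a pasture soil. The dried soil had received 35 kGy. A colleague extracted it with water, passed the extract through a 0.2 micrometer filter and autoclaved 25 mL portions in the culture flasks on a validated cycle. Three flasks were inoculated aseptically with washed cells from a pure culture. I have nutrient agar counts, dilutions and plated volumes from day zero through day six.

I first need to decide whether these colonies can be assigned to the added strain. That becomes doubtful when cells are grown directly in irradiated soil. Dry soil can shelter radiation-tolerant bacteria through a large dose, and after wetting they multiply and appear on general-purpose plates. In that setting I would need incubated, uninoculated soil or colony identification before claiming growth.

Here the cells grew in a filtered liquid that was autoclaved in its final flasks. Anything that survived the radiation was removed or killed before inoculation, and no soil went into the cultures. I can use the counts in the ordinary way.

1. For each flask and day, I will choose plates with about 30 to 300 colonies and average any duplicates at that dilution.

2. I will divide the colony count by the plated volume in milliliters and by the dilution, written as a fraction. This gives colony-forming units per milliliter of extract.

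3. I will plot the logarithm of that value against time for each flask, to see when growth began and whether it leveled off. If it is still rising on day six, I will say that the plateau was not reached.

4. I will take each flask's measured day-zero count as N0, since that reflects the cells actually recovered after inoculation.

5. I will calculate net doublings as log2(N/N0), where N is that flask's final count. Each tenfold increase corresponds to about 3.3 doublings. The figure is net because plate counts reflect both division and death.

6. I will report the mean and standard deviation across the three flasks, together with the incubation conditions and the way the extract was prepared.

Heating can change dissolved nutrients, so I will describe the result as growth of C. necator in autoclaved soil extract. The data in hand are enough, and I can start the calculations today.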